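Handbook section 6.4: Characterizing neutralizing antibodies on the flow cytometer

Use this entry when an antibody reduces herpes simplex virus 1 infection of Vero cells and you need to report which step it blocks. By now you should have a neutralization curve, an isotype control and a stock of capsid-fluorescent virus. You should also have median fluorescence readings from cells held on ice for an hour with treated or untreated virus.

1. Withhold the label "post-attachment" even if chilled samples match. Ice may show only tethering, while warm retention falls by half.
2. Add antibody-treated and isotype-treated virus directly at 37°C for 20 minutes, then substitute medium containing the same antibody for 100 minutes.
3. Harvest without protease, preserving surface particles, and fix. Divide treated by control fluorescence after subtracting background. Low ratios suggest impaired stable attachment.
4. Image envelope-labeled parallel samples for envelope-free capsids, because total fluorescence cannot score penetration.
5. Sample earlier times too. Evidence for this temperature effect is limited, and degradation also lowers signal.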